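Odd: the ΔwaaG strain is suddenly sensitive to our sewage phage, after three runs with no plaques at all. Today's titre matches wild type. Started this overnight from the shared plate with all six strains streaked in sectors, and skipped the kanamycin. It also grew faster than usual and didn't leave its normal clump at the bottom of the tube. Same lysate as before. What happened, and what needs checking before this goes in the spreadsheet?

Most likely your overnight is wild type or another strain from the shared plate. A waaG mutant has a truncated LPS core and tends to clump and grow slowly, so losing both traits while gaining full sensitivity points to the wrong cells. Without kanamycin, even a little carryover from a neighbouring sector could take over. A true deletion won't revert, and the unchanged lysate is an unlikely culprit.

Keep the suspect culture for these checks:

- Streak it on plain and kanamycin agar (usually 25 to 50 µg/ml), alongside wild type and the frozen mutant. Little or no growth on kanamycin confirms a mix-up or takeover. Good growth won't clear it if the neighbouring strains share the marker.
- Run colony PCR across waaG on several colonies from the plain plate, with the same controls. If the cassette and gene are similar in size, pair a flanking primer with a cassette primer.
- Repeat the titration with the same lysate, using a verified single colony from the freezer stock grown with kanamycin.

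I'd expect the clump to return and the plaques to disappear. If the freezer stock is mixed too, repurify it on kanamycin and verify before refreezing.

Log today's result as "strain identity unconfirmed, excluded pending repeat", keep the three earlier results, and give each strain its own plate.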